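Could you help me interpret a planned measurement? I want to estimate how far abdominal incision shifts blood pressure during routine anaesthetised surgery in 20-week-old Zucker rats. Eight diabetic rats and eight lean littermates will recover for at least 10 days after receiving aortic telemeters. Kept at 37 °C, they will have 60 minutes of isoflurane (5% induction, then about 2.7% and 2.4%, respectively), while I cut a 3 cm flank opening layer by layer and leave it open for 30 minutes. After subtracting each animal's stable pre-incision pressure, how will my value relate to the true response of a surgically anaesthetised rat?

The obvious reading is that your baseline-subtracted value estimates the pressure response to incision under surgical anaesthesia. Telemetry measures aortic pressure directly, ten days allows recovery from implantation, and a stable pre-incision baseline accounts for both the animal's own pressure and the fall caused by isoflurane.

That reading would fail if the rats were too lightly anaesthetised, because partial arousal at the cut would add a sympathetic surge and inflate the response. For that, the concentration would need to be near or below the minimum alveolar concentration (MAC), at which half of animals move in response to a noxious stimulus. In adult rats this is roughly 1.2–1.5%, so your 2.4% and 2.7% are around 1.6–2.2 MAC, comfortably within surgical depth. The diabetic rats' extra fat takes up anaesthetic too slowly to erase that margin after a 5% induction, and they also receive the higher concentration. The usual check for an absent pedal reflex will confirm depth before you cut. A small pressure change would not itself indicate underdosing, since autonomic reflexes can persist after movement is abolished.

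The straightforward reading therefore holds. Your value should match the true response of a surgically anaesthetised rat at these isoflurane levels, within the sampling error of eight animals per group. Expect a modest shift, since anaesthesia this deep blunts the response, and that blunting is part of what you set out to measure.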